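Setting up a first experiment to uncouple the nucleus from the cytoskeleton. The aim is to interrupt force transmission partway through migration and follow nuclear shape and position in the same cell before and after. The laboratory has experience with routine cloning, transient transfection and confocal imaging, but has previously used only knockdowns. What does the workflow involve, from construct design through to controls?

I would build a split nesprin joined by AsLOV2 and Zdk2, which hold about 10 pN for minutes in darkness and separate in weak blue light. Use slow-rebinding AsLOV2 V416L to limit rejoining between pulses, or wild type for quicker recovery. Photocleavable PhoCl or PhoCl2c is riskier, since it may not release promptly even under tension.

Fuse Zdk2 ahead of a KASH anchor and AsLOV2 after the cytoskeleton-binding region, such as the nesprin-2G actin-binding domain. Keep the KASH C terminus free for SUN binding, use red and far-red tags, and check for existing plasmids before cloning.

Express both halves from one vector, and use your knockdown experience to deplete endogenous nesprin-2, which would otherwise carry the load. Make the construct siRNA resistant. The pair may behave differently in nesprin, so before going further, confirm that it rescues nuclear positioning in darkness and that the soluble half leaves the envelope under light.

Image 24 to 48 hours after transfection, handling cells under red light. Wound-edge fibroblasts are convenient because their direction is predictable. Record 20 minutes of baseline, 30 minutes with weak 458 nm pulses (start near 3 mW/cm²; 488 nm also works) every five seconds or so, and 30 minutes of recovery, longer if needed for V416L. Measure nuclear shape and position relative to the cell centroid every minute or two.

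Include unlit cells, an illuminated light-insensitive LOV2 mutant, and dominant-negative KASH as the fully uncoupled reference. Aim for about 20 cells per condition across three experiments.

If uncoupling over hours is acceptable, doxycycline-inducible dominant-negative KASH is much easier and also displaces nesprins linked to microtubules and intermediate filaments.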